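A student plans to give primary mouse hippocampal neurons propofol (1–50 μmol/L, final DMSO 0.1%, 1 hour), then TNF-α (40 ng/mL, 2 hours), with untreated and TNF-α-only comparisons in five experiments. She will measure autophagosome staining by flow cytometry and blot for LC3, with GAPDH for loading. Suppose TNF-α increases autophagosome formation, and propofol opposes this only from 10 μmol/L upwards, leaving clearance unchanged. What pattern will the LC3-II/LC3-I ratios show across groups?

The ratio should rise with TNF-α and be brought back down by the higher concentrations of propofol. As autophagosomes form, cytosolic LC3-I is joined to phosphatidylethanolamine to become membrane-bound LC3-II, which runs faster on the gel. More formation therefore generally means a higher LC3-II/LC3-I ratio.

What could undo this reading is that LC3-II is also destroyed when autophagosomes fuse with lysosomes. A drug that slowed clearance could raise the ratio even while reducing formation, and one that accelerated clearance could lower it without affecting formation. In an unknown system, paired samples with and without bafilomycin A1 would separate these possibilities. Here, however, clearance is taken to be unchanged, so differences among the propofol groups follow formation. Two hours is also enough for LC3 lipidation to respond, since it acts on protein already in the cell.

The straightforward prediction therefore holds. Untreated neurons will show a baseline ratio, with some LC3-II from basal autophagy, and TNF-α alone will raise it. Groups given less than 10 μmol/L propofol will resemble TNF-α alone. From 10 to 50 μmol/L, the ratio will be lower than with TNF-α alone, although the information given does not tell us whether it reaches baseline or falls further with each dose. GAPDH should be similar across lanes and cancels out of the ratio. Autophagosome staining should follow the same pattern: low in untreated cells, high with TNF-α, and reduced by propofol from 10 μmol/L upwards.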